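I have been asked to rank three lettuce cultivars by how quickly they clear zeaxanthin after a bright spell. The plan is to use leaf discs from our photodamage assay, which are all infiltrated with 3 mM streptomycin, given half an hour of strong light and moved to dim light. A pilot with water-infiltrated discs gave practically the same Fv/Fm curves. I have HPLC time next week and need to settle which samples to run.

Pigment recovery curves arise because zeaxanthin epoxidase (ZEP) converts zeaxanthin back to violaxanthin once the light drops. ZEP is nuclear-encoded, yet streptomycin can slow this conversion in leaves even when Fv/Fm matches the controls. Our pilot therefore cannot clear the drug, and I could end up ranking responses to streptomycin. Above all, I need pigments from water-treated discs.

1. I will infiltrate dark-adapted discs of each cultivar with water or 3 mM streptomycin for one hour.
2. They will get 30 minutes at 1,000 µmol photons m⁻² s⁻¹ and 20°C, then recover at 10–20 µmol photons m⁻² s⁻¹, because ZEP needs light for full activity.
3. I will sample before exposure, at its end and through four hours of recovery. Each disc gets five minutes of darkness and an Fv/Fm reading before I freeze it for HPLC.
4. From zeaxanthin (Z), antheraxanthin (A) and violaxanthin (V), I will calculate the de-epoxidation state, 100 × (Z + 0.5A)/(V + A + Z). Similar peaks followed by a slower fall point to reduced epoxidation. The variance in a first HPLC run will tell me how many replicates resolve about ten percentage points.
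5. I will check uptake by confirming that the drug prevents Fv/Fm recovery over 16 hours after severe stress, meaning eight hours at 2,000 µmol photons m⁻² s⁻¹ and 4°C. Otherwise, an apparently unaffected cultivar may just have absorbed less.
6. If a gap needs explaining, I will add streptomycin to thylakoids from preilluminated leaves and follow epoxidation, expecting no direct inhibition. Before suggesting degradation, I will blot total extracts for ZEP and D1, with PsbS and the large Rubisco subunit as controls.

The slowdown may follow blocked photosystem II repair, but that is a hypothesis, and the evidence is too thin to assume its size in lettuce. My paired discs will show that. The ranking itself will come from the water series.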